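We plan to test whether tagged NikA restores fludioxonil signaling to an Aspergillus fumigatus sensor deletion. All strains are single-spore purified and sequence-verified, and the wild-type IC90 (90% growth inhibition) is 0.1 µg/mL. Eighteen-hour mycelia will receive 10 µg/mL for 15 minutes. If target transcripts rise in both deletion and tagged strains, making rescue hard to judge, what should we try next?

Leftover wild-type nuclei are the obvious worry, but purification and sequencing exclude them.

What remains is that the assay reads an endpoint after one input has been removed. A strong stimulus may reach that endpoint another way, shrinking the difference between strains. Lidocaine does this in mouse nerves, where peptide release needs two ion channels at 10 mM but proceeds without them at 30 mM.

Here the deletion's response would understate NikA's role and leave little to rescue, so a functional construct might be discarded.

The dose is 100 times the IC90, at which fludioxonil partly bypasses NikA by an unknown mechanism. At 1 and 10 times, the sensor is required. Repeat with vehicle, 0.1, 1 and 10 µg/mL, including wild type. Assess rescue at the lowest dose that clearly induces wild type, where the deletion should stay flat and a working tagged sensor should restore induction.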